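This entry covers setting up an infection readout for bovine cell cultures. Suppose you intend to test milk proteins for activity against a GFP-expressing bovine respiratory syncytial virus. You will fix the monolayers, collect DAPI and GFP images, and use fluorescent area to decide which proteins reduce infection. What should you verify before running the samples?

Verify that your syncytia are green. In MHV-A59-GFP-infected L929 cells, some aren't, and GFP scoring misses them. That unquantified observation may not carry over to bovine cultures.

Choose an endpoint near peak GFP, before Annexin V rises steeply. Using DAPI alone, detect unusually tight nuclear clusters, initially those above 40 μm across. Compare GFP-negative clusters in infected and density-matched uninfected wells.

If both contain as many, retune or stain for antigen. If they are rare, use GFP with nuclear counts. If they are common and infection-specific, report syncytia too.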